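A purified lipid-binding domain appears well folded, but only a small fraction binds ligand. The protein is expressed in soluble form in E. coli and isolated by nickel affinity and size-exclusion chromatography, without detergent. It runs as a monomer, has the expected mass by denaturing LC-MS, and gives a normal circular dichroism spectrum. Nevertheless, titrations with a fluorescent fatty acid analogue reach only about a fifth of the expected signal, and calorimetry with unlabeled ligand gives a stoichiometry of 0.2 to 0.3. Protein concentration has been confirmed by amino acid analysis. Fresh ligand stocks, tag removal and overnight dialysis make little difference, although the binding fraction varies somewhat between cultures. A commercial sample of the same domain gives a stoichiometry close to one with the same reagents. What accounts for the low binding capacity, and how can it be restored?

Most of the binding sites are probably occupied by lipid carried over from E. coli. Bound fatty acids or phospholipids can survive nickel chromatography, size exclusion and dialysis because they are so poorly soluble in water. They leave the fold intact, separate from the protein during denaturing LC-MS, and vary with growth conditions. The commercial sample may well have been delipidated, which the supplier can confirm.

1. Confirm occupancy. Compare both samples by native mass spectrometry under gentle conditions, looking for adducts of about 250 to 285 Da for fatty acids or 700 to 750 Da for phospholipids. Alternatively, extract equal amounts with chloroform and methanol and analyze by TLC or LC-MS, including a buffer blank.

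2. Delipidate with Lipidex 1000 or equivalent hydroxyalkoxypropyl dextran. Incubate a few milligrams of protein with 1 to 2 mL of buffer-equilibrated resin for one to two hours at 37 °C, then repeat with fresh resin. Temperature matters, because in the cold the resin mainly removes unbound fatty acid.

3. If stripping is incomplete, use a harsher method on a small aliquot. Extraction with 1-butanol suits robust domains. Otherwise, unfold the tagged protein in 6 M guanidine hydrochloride, wash it extensively on nickel resin, and refold by dialysis. Reversed-phase HPLC followed by refolding is a good fallback for tenacious lipids.

4. Repeat size exclusion, remeasure the concentration and titrate beside the commercial sample. A stoichiometry approaching one confirms the diagnosis, and is often the quickest test of all. Remeasure affinity too, since competing lipid will have distorted the earlier values.

If the protein proves lipid-free but still binds poorly, consider a subtly misfolded population, which circular dichroism can miss. Compare melting curves and construct boundaries with the commercial material, then try refolding or expression at 18 °C.

The empty domain may be less stable, so keep it cold after stripping, freeze it in small aliquots, and avoid detergents that could refill the pocket.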